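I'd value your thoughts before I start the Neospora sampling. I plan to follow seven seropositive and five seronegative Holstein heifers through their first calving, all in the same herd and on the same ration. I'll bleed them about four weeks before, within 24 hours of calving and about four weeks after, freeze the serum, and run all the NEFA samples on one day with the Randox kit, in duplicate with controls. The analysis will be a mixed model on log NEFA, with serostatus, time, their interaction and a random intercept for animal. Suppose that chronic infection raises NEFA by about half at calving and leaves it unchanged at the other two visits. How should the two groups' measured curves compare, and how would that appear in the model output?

Let's follow the fatty acids. They leave adipose tissue, circulate on albumin and remain in serum after clotting, where the kit measures them enzymatically. Warm storage can release extra NEFA from esterified lipids, and feeding time shifts concentrations. With prompt chilling, separation and freezing, and consistent bleeding times, neither should favour one serostatus. High calving samples can be diluted if they exceed the assay's range.

Could one unusual heifer create the difference? Our expected effect is ln(1.5), or 0.41. A heifer with double her expected calving value shifts her group's log mean by 0.10 among seven, or 0.14 among five. To produce the whole effect, she would need to be roughly eightfold low among the negatives or seventeenfold high among the positives, which is unlikely. If she is simply high throughout, the random intercept absorbs that.

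So we expect both curves to peak around calving, overlapping before and afterwards, with the seropositive geometric mean about 1.5 times higher at calving. With seronegative animals and the prepartum visit as references, the serostatus coefficient should be near zero, the time terms should describe the seronegative curve, and the serostatus-by-calving coefficient should be near 0.41. The postpartum interaction should be near zero. Assuming a rough residual SD of 0.3, the calving interaction has a standard error of about 0.25, so we could well see the right pattern without reaching significance.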